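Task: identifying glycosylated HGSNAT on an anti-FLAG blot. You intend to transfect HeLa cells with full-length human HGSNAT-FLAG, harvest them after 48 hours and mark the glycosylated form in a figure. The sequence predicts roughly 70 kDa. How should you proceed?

Compare two preparations before trusting size. Direct 2% SDS extraction with heating at 65°C gives mainly a probable aggregate, about 25% above the true glycosylated monomer at 62 kDa.

Prepare half the cells that way. Freeze-thaw the rest, pellet their membranes at 100,000 g, and extract overnight in 1% dodecyl maltoside at 4°C. Spin again, then denature supernatant and pellet overnight at room temperature in reducing buffer containing 2% SDS. Blot equal cell equivalents of all three samples, and mark the 62 kDa band favored by gentle preparation as glycosylated monomer.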